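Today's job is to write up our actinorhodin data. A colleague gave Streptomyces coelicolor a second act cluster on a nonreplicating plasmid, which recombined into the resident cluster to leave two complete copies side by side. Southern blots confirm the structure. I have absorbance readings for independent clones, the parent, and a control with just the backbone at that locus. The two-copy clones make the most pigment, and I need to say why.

Would location complicate this? It would if the second cluster had gone to a distant attachment site, where one copy alone might match two. Labs report mixed results on that, so I would check by deleting the native cluster and testing a single copy there.

But our copies are adjacent at the native locus, so I have no relocation to control for. I'll compare pigment distributions with the parent and backbone control, estimate the increase and its uncertainty, and report it as support for a dosage effect.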